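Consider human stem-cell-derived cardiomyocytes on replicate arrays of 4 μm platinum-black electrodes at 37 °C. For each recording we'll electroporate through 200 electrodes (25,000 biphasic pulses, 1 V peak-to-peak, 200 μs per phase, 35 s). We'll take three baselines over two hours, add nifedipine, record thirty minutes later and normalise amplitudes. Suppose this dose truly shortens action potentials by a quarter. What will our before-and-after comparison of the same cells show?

We would expect the action potentials to be about a quarter shorter after nifedipine, because blocking L-type calcium channels abbreviates the plateau. Electroporation gives us an attenuated version of the membrane voltage, and the attenuation varies with each poration. Normalising removes that scale factor while preserving the timing.

What could undo the comparison is that our drug recording is also each cell's fourth electroporation. If the pulses left a persistent leak or calcium overload, they could change action potential duration themselves, and we would attribute that change to nifedipine. For this to matter, the injury would have to outlast the gaps between recordings and accumulate to a sizeable fraction of a 25% effect.

That is unlikely here. Although 25,000 pulses sounds harsh, they are brief, biphasic and only about half a volt in either direction. A 4 μm electrode has a footprint of roughly 13 μm², around a percent or less of the cell's membrane. Such local pores generally reseal within seconds to minutes, whereas our recordings are at least half an hour apart. Any temporary disturbance just after poration is shared by baseline and drug recordings when we measure at the same delay. Our three baselines also show how much repeated poration and elapsed time move the duration over two hours, four times the drug interval, and there is little reason for a large change to appear only on the fourth occasion.

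The straightforward expectation therefore holds. In cells giving intracellular-like signals both before and after treatment, we should see closely overlapping baselines, followed by a narrower waveform with a shorter plateau and earlier repolarisation. Durations should fall to about 75% of baseline, so a 400 ms action potential would become roughly 300 ms, with some scatter among cells and arrays.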